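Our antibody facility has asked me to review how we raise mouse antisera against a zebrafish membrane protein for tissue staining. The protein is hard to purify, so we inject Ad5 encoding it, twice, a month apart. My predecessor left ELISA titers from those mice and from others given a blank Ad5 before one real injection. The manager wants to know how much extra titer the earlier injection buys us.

It is tempting to divide one geometric mean by the other and send that off. But the blank mice don't represent a single immunization. They had a month to develop immunity to the carrier, which ordinarily leaves a mouse making less antibody to the encoded protein, sometimes none. Making a staining reagent doesn't change that biology. The ratio would probably oversell the earlier injection.

I'll run three groups side by side, starting with the real construct, the blank or buffer, and give them all the same real injection a month later. A few animals on buffer alone will supply background serum. The manager's number is the mean log titer of the construct-first group minus that of the buffer-first group, converted to a fold change. Blank-first minus buffer-first tells me how distorted the old comparison was. I'll also confirm anti-Ad5 antibodies and flag titers below the assay's limit.

Other labs have seen antibodies move in either direction, so I need my own two-sided interval for that distortion. Whatever I find applies only to antibodies, and T cells would need their own measurement.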